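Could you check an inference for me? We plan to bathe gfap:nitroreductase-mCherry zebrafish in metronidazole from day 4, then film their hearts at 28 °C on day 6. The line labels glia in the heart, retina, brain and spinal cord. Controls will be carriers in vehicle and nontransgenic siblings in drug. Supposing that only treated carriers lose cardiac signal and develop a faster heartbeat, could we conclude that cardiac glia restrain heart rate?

Most readers would ask whether metronidazole itself speeds the heart, but your treated nontransgenic siblings cover that.

My concern is that several populations carry the same switch, and you are throwing it everywhere. When a treatment removes them together, the outcome can't be assigned to any one, even the one nearest the measurement.

Your bath reaches central glia as well as cardiac glia, and the brain regulates the heartbeat. You could conclude that ablating gfap cells raises the rate, but you might credit the heart's glia with an effect of brain injury.

To narrow it down, inject the drug into the caudal vein. This can deplete cardiac cells without detectably depleting retinal cells bearing the same transgene. Don't be deterred by the roughly hundredfold dilution over the body, since the heart probably meets the dose before it has mixed. And although metronidazole can enter nervous tissue, too little may get there to kill.

Inject drug or matched vehicle during days 3 to 5, piloting single and daily doses to find the lowest exposure that depletes the heart. On day 6, measure mCherry in heart and retina. The evidence for retinal sparing is thin, and your claim depends on the brain and spinal cord, so inspect those directly too. Finally, remove the same cardiac cells by laser in separate larvae with their own controls. A similar rise in rate by both methods would support your conclusion.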